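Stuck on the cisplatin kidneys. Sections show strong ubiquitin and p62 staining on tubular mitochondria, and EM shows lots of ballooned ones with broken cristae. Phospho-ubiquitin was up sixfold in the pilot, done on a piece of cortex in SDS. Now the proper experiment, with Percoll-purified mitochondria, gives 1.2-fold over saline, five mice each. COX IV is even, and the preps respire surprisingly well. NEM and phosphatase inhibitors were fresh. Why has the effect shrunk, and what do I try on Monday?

Your Percoll prep is probably discarding the damaged mitochondria. Swollen, ruptured ones may pellet with the debris, band differently or disappear in the washes, leaving healthy survivors. That would explain the good respiration, and even COX IV only shows that you loaded similar amounts.

On Monday, blot phospho-ubiquitin in whole cortex lysed straight into hot SDS, ideally using frozen tissue from these same ten mice. Normalise to a total-protein stain, since damaged mitochondria can lose their usual markers. Then follow one saline and one cisplatin kidney through a fresh prep, keeping the homogenate, low-speed pellet, crude mitochondria, supernatant and every gradient layer. Load equal proportions of each and probe for phospho-ubiquitin, p62 and VDAC.

- If the signal sits in the upper layers, debris or supernatant, purification is selecting against it. Stay with whole lysate. Even a crude pellet, about 10,000 g for ten minutes, can miss damaged mitochondria, so use one only if it preserves the difference seen in the homogenate.
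- If it starts high and vanishes from all fractions, it is being removed despite the inhibitors. Shorten the prep and keep 10 to 20 mM NEM in every buffer, using a separate NEM-free portion for respiration.
- If whole cortex also gives 1.2-fold, the pilot overestimated the effect or this cohort was less injured. Check BUN or KIM-1.

Whole cortex is a perfectly good primary measurement, with phospho-ubiquitin and TOM20 co-staining to establish location. Treat the respiration data cautiously, since they probably describe the survivors too.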